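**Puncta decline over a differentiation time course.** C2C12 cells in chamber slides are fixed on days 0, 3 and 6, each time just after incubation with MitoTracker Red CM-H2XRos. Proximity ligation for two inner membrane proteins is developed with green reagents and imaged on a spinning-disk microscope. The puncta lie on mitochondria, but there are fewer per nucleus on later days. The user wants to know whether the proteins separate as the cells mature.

**Possible cause.** Concluding that the proteins separate could mistake a staining effect for biology. This dye can lower punctum counts when loaded before fixation. Its uptake tracks membrane potential, which may shift during differentiation, so a constant recipe need not cause a constant loss.

**Remedy.** Repeat with paired chambers for each day, and develop them together. Leave one chamber and the negative controls free of MitoTracker, and take all counts there, using full-depth projections and one control-based threshold. Divide puncta by nuclei. Stain the partner chamber at 500 nM for 30 minutes, and reserve it for single-plane localization and mitochondrial volume. Switch to immunofluorescence for content if potential changes. When content differs between days, also divide the mean dye-free count by mean content, both per nucleus.

**Confirmation.** Evidence for this interference is limited, and its magnitude is unknown. For each day, calculate 1 − (stained/unstained puncta per nucleus) with matching acquisition settings. Never compare a single plane with a projection, which would itself look like a loss. Trust the decline only if it persists in the unstained chambers.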